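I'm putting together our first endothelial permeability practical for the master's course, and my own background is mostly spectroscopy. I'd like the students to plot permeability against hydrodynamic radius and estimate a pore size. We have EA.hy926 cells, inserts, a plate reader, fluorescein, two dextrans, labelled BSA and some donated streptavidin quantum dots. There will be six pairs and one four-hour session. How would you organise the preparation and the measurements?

I'd grow the monolayers yourself and give each pair one tracer, with the sixth repeating BSA after EDTA treatment. Each pair needs three cell-covered inserts and one coated blank, so prepare 24 plus spares. Seed 12-well, 0.4 µm inserts at about 100,000 cells/cm² five to seven days ahead, and rehearse once.

Allow an hour for setup and standards, ninety minutes for transport, and the rest for reading and pooled analysis. Use warm HBSS with calcium, magnesium, HEPES and 0.1% BSA, 0.5 mL above and 1.5 mL below. Start with 10 µM fluorescein, 0.5 mg/mL dextrans or labelled BSA, and 20 nM dots. Sample 100 µL from below every 15 minutes, replacing it and correcting for the removal.

Students calculate P = (dQ/dt)/(AC₀), using the transport rate, membrane area and starting concentration, then correct with 1/Pcells = 1/Ptotal − 1/Pblank. Approximate radii are 0.5 nm for fluorescein, 3.5 for BSA, 8 to 10 for dots, and 1.4 and 6 for 4 and 70 kDa dextrans.

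Have them also plot P/D against radius, with D from Stokes-Einstein, and fit the Renkin equation, since P falls with size even without sieving. Plot the dots but leave them out of the fit, which assumes all tracers share the same pores. Streptavidin dots appear to cross some cultured endothelia through the cells themselves, so they could come out above BSA despite their size. Check whether yours do in the rehearsal.

EA.hy926 cells are leaky, so a flat plot gives only a lower bound on pore size. The dots may also be undetectable at this concentration, and free dye inflates permeability, so desalt the BSA beforehand and keep your rehearsal data as a backup.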